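If you score a process before its hardest step, you will count some failures as successes. Take a pool of bacteria edited in essential genes. Soon after editing, many doomed variants are still there, probably living on surplus enzyme capacity. Sequence then, and you will call mutations harmless that further generations would eliminate.

Or take a plant mutant whose DNA repair you hope to have restored. Its chromosomes look whole in the first meiotic division, probably because broken pieces are held against their sisters. In the second division, the sisters part and the fragments appear. Both times, mere persistence passes for function.

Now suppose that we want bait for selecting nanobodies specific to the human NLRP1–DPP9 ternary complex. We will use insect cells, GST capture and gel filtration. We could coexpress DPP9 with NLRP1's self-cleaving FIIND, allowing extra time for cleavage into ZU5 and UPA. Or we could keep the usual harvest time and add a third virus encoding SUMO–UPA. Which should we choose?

The first route would be judged by two proteins still travelling together, much like those apparently whole chromosomes. Yet the bait needs a further component, a free UPA in DPP9's active site. We could spend the entire selection on material lacking the feature we want recognised.

Here the comparison has a limit. Later observation exposes the bacterial and plant failures, but waiting won't repair ours. Human FIIND can stay tightly assembled however efficiently it cleaves. Its weak binary complex with DPP9 looks fine in pull-down and gel filtration, then comes apart during SEC–MALS.

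So choose the third virus, with SUMO joined directly to residue 1213 to yield UPA's native N-terminus. Since not every laboratory sees the same thing, make a small two-virus control too. Before selecting anything, look by SEC–MALS for a UPA-dependent species of 250–265 kDa, ahead of the 200 kDa DPP9 dimer.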